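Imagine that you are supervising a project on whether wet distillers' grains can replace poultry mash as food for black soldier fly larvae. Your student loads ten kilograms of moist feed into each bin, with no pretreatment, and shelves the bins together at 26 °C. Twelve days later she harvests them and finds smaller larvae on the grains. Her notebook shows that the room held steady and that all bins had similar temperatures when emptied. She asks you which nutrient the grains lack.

Ten kilograms of wet, unsterilised feed is effectively a small compost heap. It produces heat and holds it, whatever the thermostat says. One feed may surge in the first few days, probably because of microbes, while another warms only once the larvae are large. They can be over 20 °C apart and then converge as the first cools. Her harvest readings cannot exclude that history.

So have her run it again, measuring the centre of every bin at least daily from the moment she loads it. She should also record pH, edge temperatures, where the larvae gather and the weight of a daily sample. Put these on one time axis and ask whether growth faltered during or after a hot spell.

Even that would only suggest heat, because the grains may also be less digestible. To check, rear both feeds cooled and uncooled, keeping ration, moisture and density fixed, and verify that the cooled curves match. If the weight gap shrinks, heat is implicated. Her present notebook leaves both explanations open.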